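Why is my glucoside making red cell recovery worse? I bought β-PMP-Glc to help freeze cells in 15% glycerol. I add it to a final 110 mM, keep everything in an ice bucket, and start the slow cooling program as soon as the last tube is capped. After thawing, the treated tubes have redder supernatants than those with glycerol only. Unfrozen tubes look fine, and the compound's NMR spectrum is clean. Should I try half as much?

Change the ice bucket first. Let the mixed cells stand for 10 minutes at room temperature before cooling, and stagger your additions so that every tube waits equally long. With 5–10 warm minutes, expect roughly 10–20 percentage points more intact cells than with glycerol alone. With a cold wait or none, expect about that much less.

Glycerol gets into the cells quickly even when chilled. The glucoside may need warmth to enter or associate with the membrane, and may otherwise just add osmotic stress. That explanation is unproven, and the timing rests on little evidence, so check it yourself. Run waits of 0, 5, 10 and 30 minutes, on the bench and on ice, each beside its own glycerol control. Half an hour can already be too long.

Don't count on half the dose being gentler, because 55 mM can fall below the control too. Once the timing is settled, try concentrations on both sides of 110 mM. Pick the winner from thawed samples, since cells that look healthy before freezing can still survive it poorly.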